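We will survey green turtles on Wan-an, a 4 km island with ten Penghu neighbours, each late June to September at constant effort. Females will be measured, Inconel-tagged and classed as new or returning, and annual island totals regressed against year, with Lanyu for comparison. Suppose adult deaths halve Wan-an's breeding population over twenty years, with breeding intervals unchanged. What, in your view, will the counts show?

My first question is whether the females counted on Wan-an really represent Wan-an's population. With ten islands nearby, turtles could move in and fill the gap, or move out and exaggerate it. To hide a halving, though, newcomers would have to replace most of the missing animals. Adult green turtles generally return to the same island, often the same beach, and they don't hold nesting territories whose vacancy would draw in replacements. I expect occasional switching, which tags could reveal, but far too little to erase the decline.

Then I think about tag loss. A female that sheds her Inconel tags between visits can be misclassified as new, inflating apparent recruitment and depressing apparent survival. She still counts once in that year's total, however, and tags seldom vanish within a season, especially with double tagging. That leaves the regression essentially untouched.

The larger issue is that only a fraction of females nest in any year, usually returning every three to five years or so, with feeding conditions synchronising good and poor seasons. Because breeding intervals are unchanged, that fraction stays the same on average, and constant effort over the same months should detect a similar share. So this adds scatter without systematically hiding the loss. The scatter could be considerable at a small rookery: if annual totals vary by roughly 50% around the trend, twenty years gives a standard error of roughly two percentage points on the annual rate of change.

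I expect the counts to show the decline, falling to about half their starting level, or roughly 3.4% a year, along a jagged path. Individual late seasons may exceed poor early ones, and the slope could have only borderline statistical significance. Adult deaths remove nesters directly, so there will be no generation-long lag. If Lanyu is spared that mortality, it should fluctuate without the same sustained fall.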